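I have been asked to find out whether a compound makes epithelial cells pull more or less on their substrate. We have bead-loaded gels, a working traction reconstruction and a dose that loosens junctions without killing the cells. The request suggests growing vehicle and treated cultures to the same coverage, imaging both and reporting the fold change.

Which coverage, though? Control traction can fall nearly threefold between 80% coverage and closure. If treated cells hold steady in between, I would call the compound weakening before closure and strengthening afterward. Evidence for this reversal is narrow, so I should test our cells. I'll run both groups at both coverages together, adjusting seeding to keep culture time and exposure equal. For each experiment, I'll calculate ln(treated/control traction) at closure minus that at 80%, then put a confidence interval on the mean. Plotting absolute traction will show me which group moved.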